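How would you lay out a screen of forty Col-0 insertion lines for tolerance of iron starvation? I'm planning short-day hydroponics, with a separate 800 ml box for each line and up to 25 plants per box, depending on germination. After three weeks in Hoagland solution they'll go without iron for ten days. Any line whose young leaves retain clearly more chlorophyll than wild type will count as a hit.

Filling each box is the usual way to gain replicates and exhaust leftover iron, but crowded Arabidopsis actually yellows less. Lines that germinate well could become false hits, while a crowded, greenish wild type would hide real tolerance.

Use four plants in every box. That provides 200 ml each, and you should stay within 100–400 ml. Replicate with additional boxes, running the screen in batches if space is tight. Include wild type in each batch and iron-fed boxes of each line, and change all solutions together.

Make the starvation medium by dropping only iron, with sulphate maintained. Manganese and zinc must remain at full strength, as they contribute to the yellowing and joint dilution weakens it. Don't top up packed boxes with them instead of thinning, since their role in the crowding effect is unproven.

On day ten, shake five 0.35 cm discs from the youngest leaves in 1 ml of pure acetone in the dark. Convert absorbances to µg/ml with 7.05 × A661.6 + 18.09 × A644.8, then multiply by extract volume over disc area. Take forward the lines that consistently keep a larger fraction of their control chlorophyll than wild type does.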